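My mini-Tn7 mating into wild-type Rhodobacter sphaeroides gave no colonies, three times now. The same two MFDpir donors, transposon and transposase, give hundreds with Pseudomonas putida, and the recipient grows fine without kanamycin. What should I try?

My best bet is that too few Rhodobacter cells receive both plasmids and make enough transposase, since Pseudomonas shows your donors work. Add a fourth strain carrying an RP4 conjugal helper such as pEVS104, in a DAP-requiring pir+ host. This can rescue Rhodobacter matings even though MFDpir already carries RP4, for reasons that are unclear.

Mix washed, exponential cultures 1:1:1:2 (donor:donor:helper:recipient), mate overnight at 30°C on LB with 0.3 mM DAP, and plate everything on Sistrom's with 25 µg/ml kanamycin, without DAP. Allow five days.

Alongside, mate in a replicating kanamycin plasmid such as pBBR1MCS-2. Few colonies would point to transfer, restriction or selection, so vary the ratio and try the lowest kanamycin dose that suppresses the recipient. Thousands would point to weak transposase or single-copy marker expression, so first pre-express tnsABCD in the recipient from a spectinomycin pBBR1 plasmid, curing it afterwards by unselected growth, then try another marker. Before recloning, check your strain's glmS region for an altered or occupied attachment site.

If it stays blank, integrate by pK18mobsacB allelic exchange.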